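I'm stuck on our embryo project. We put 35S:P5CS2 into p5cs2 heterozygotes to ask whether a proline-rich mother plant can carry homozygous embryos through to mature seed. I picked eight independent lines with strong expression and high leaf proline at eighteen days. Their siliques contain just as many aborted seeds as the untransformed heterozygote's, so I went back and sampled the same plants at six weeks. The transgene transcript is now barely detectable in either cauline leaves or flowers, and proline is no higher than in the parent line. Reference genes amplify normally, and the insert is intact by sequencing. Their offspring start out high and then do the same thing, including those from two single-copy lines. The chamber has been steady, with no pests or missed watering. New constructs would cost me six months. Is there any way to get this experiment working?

Probably, yes. This looks like post-transcriptional silencing, which builds with age, resets each generation and can hit strongly expressed single copies. Your mothers weren't proline-rich during seed set, so the hypothesis remains untested.

- Try mild salt first, since it can restore floral proline in silenced 35S:P5CS lines. Water with 100 mM NaCl (5.84 g per liter) twice weekly from the onset of flowering until harvest. Grow wild type, untransformed heterozygotes and transgenics with and without salt, which also induces native P5CS1. The mechanism is unknown and recovery in siliques is uncertain, so confirm that flower and silique proline clearly exceed those of salted untransformed heterozygotes. Score only siliques formed during treatment, and lower the dose if wild-type pollen or seed set suffers.
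- Rescreen any lines you passed over. Choosing the strongest seedlings may have selected for silencing, and moderate expressers often last better. Select on flower and silique proline at six weeks or later. Try hemizygous plants too, since lower dosage can help.
- As a backup, cross both single-copy lines to rdr6 or sgs3 now, as these mutants block this kind of silencing. Selecting F2 plants takes roughly four to five months. Include nontransgenic p5cs2 heterozygotes in the same mutant background, which can itself affect fertility.
- Meanwhile, feed proline to untransformed heterozygotes from bolting. I'd pilot 5, 10 and 20 mM every day or two, with a mock treatment, and confirm that silique proline rises. This tests supplied proline rather than maternal synthesis.

Check endogenous P5CS1 and P5CS2 with UTR primers in your existing cDNA, because cosuppression could be working against rescue. Transgene-derived 21 to 22 nucleotide RNAs in older tissue would confirm silencing.

Score rescue by genotyping mature seed or seedlings germinated on proline, as well as counting abortions. Homozygous mutants lacking the transgene, from a hemizygous mother, would be your best evidence of maternal rescue.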